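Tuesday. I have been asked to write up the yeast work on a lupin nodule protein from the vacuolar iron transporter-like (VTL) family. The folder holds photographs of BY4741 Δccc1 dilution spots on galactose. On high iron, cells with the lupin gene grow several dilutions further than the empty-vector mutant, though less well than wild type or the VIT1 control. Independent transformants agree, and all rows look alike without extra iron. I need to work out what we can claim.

Does the host limit what I can say? It would if the lupin row were blank. Some VTLs that rescue Δccc1 in the W303 derivative DY150 give nothing in BY4741, and I would have to repeat such a failure in DY150 before reading anything into it. But that concern is about missing real activity, and this construct visibly rescues. Nothing has been missed, so I can read these plates in the ordinary way without sending for another strain.

The comparison that counts is with the empty-vector mutant on the same iron plate. Falling short of wild type just makes the rescue partial. Equal growth without extra iron argues against uneven loading or a general growth advantage, so both plates belong in the figure.

I will write that the protein partially complements BY4741 Δccc1, which supports iron export from the cytosol. I cannot say whether the iron enters the vacuole or leaves the cell. Metal specificity and the protein's location in nodules will need their own experiments.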